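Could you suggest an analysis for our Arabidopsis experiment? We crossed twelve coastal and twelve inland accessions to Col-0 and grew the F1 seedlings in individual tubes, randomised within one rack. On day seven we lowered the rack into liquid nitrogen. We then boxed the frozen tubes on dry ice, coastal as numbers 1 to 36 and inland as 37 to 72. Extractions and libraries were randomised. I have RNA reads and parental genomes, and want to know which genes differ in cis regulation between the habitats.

A hasty result would mistake easier mapping of Col-0 reads for higher expression, so begin with the counting. Call SNPs from parental DNA, phase them against Col-0, and discard reads that map differently after their alleles are swapped.

Your numbering also deserves a look. When one group is harvested before another, the two alleles can respond differently to the passing time, creating false population differences. But you froze the whole rack at once. Expression had stopped before the tubes were sorted, so there is no harvest order to model, and the usual comparison is right.

Within each sample, keep SNPs showing both alleles, at least ten reads and an absolute log2 ratio below two, accepting the loss of extreme true imbalances. Count each assignable read once per gene. Fit log2(accession count/Col-0 count) against habitat with precision weights, treating accessions as the replicates. Check that ratios centre on zero, variation exceeds counting noise and siblings agree.

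The resulting differences support cis-regulatory divergence in seedlings under your conditions. Adaptation would need further evidence.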